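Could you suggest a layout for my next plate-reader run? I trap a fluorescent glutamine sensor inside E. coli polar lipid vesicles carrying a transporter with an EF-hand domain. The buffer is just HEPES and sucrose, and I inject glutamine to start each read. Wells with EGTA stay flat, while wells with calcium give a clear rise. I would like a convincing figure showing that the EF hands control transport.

Add magnesium first. With so little salt, EGTA removes your anionic lipids' counter-charges and may destabilise the vesicles, so calcium could restore fluorescence changes without regulating anything. Remake them with 5 mM EGTA and about 3 mM MgCl₂. Compare wells with and without calcium at about 1.5 mM free Mg²⁺, allowing for EGTA binding and matching pH. Include transporter lacking its EF-hand domain in both conditions. If it responds similarly, that domain is not responsible. Evidence comes from one carrier, so let this control guide your reading.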